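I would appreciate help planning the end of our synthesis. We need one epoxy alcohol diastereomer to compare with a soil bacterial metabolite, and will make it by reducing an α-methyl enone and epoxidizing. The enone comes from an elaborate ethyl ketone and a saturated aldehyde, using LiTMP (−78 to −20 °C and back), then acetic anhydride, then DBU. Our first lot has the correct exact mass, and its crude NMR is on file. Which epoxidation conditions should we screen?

Establish the alkene geometry before screening any oxidant. Your enolate reached −20 °C, and going above −30 °C can leave roughly one part Z to three parts E, despite the expectation that elimination favors the stable isomer. Directed epoxidation preserves alkene geometry, so Z would produce extra diastereomers that you might blame on poor facial selectivity.

Start with the spectrum you have. Compare the β-vinyl signal near δ 6.6 with any Z counterpart upfield, and verify E through an NOE from the α-methyl to the γ-protons. If Z is present, separate it or remake the lot. Do not count on longer exposure to DBU.

For the remake, keep the ketone with two equivalents of LiTMP in THF at −78 °C for thirty minutes, followed by twenty minutes at −50 °C on an internal thermometer. Go back to −78 °C for the addition, and finish as before. This ceiling is the change that matters most. It is supported by only a narrow range of ketones, so rehearse through to the enone on a small scale.

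Then reduce the verified E material and screen directed epoxidations on that alcohol.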